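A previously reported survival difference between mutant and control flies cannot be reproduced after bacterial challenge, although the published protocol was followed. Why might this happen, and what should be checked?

The likeliest explanation is that the effective challenge differs between labs. The same optical density can deliver quite different doses depending on the spectrophotometer, growth phase, needle and operator, and a survival difference can vanish when nearly all flies die or nearly all live. Compare your control curve with the published one first. If it differs, start from frozen stock of the same bacterial strain, try roughly threefold dose steps spanning a hundredfold or more, and plate individual flies immediately after infection to measure delivery. With a highly lethal pathogen, even a few dozen cells per fly may hide a modest difference, so judge the dose by how many survive. For a supposedly susceptible mutant, aim for 70 to 80% control survival.

If the controls behave as published, suspect the flies. Stocks become contaminated or accumulate modifiers, so confirm the mutation by PCR or sequencing and check that you are scoring homozygotes. The original difference may also have come from genetic background. Test this with an independent allele, the mutation over a deficiency, or six or more generations of backcrossing to the control.

Next come conditions that protocols often omit, including diet, crowding, mating status, time of infection, microbiota, Wolbachia and resident viruses. Rear both genotypes together at controlled density, use flies of one sex aged about three to seven days, verify the incubator temperature, and keep anaesthesia brief. Change vials every two days so sticky food doesn't add deaths.

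For the next attempt, I'd genotype the stocks and then run the dose series with sterile-wounded flies and a known susceptible line, such as Relish for Gram-negative bacteria or spätzle for most Gram-positives. If that line doesn't die faster, the assay needs fixing. Even if it does, a severe defect can show at a dose that masks a milder one, so keep a dose that leaves some controls alive. Once the assay works, run three independent, blinded experiments with 60 to 100 flies per genotype, since first reports often overestimate effects.

If there is still no difference, ask the authors for their fly stocks and bacterial isolate and test them beside yours. A negative result then, with a confidence interval excluding the published effect, is worth reporting.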